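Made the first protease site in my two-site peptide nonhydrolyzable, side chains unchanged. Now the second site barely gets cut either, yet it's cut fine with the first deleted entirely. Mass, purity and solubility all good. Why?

You have probably turned the first site into a competitive inhibitor. With its side chains intact, it still binds the protease but is no longer cut and released, so it keeps the enzyme from the second site. Deleting it removes that competition. Less likely, the modified backbone changes the peptide's conformation or disrupts contacts needed at the second site, especially if the two are only a few residues apart.

To distinguish these, digest your deletion peptide at its usual concentration with zero, one and five equivalents of the modified peptide, following initial rates by HPLC or LC-MS.

- If cleavage slows strongly, the modified peptide is tying up enzyme, which a short peptide containing only the blocked site would confirm. Weaken that site by changing its P1 or another key recognition residue to one your protease rejects. That alone may prevent cleavage with a normal backbone.
- If cleavage is unaffected, the problem lies within the modified molecule. Add a flexible spacer of about five residues between the sites, or try a different backbone modification.

If the side chains must stay, try a linkage that binds less well. N-methylation often weakens binding, whereas transition-state mimics can tighten it. More enzyme and longer incubation may also give you product, but the rate will still reflect inhibition, so use the deletion or P1 mutant for second-site kinetics.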